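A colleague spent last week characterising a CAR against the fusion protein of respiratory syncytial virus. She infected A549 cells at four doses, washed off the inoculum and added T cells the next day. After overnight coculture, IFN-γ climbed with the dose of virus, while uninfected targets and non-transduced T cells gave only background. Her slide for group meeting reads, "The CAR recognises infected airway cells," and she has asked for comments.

The slide goes beyond the evidence. Fusion protein also coats virions, which may trigger the CAR directly, and heavier infections release more of them after the wash. Her controls would be negative either way. She should incubate T cells with a titration of purified virions and no A549 cells, then measure IFN-γ at 24 hours. If her CAR responds while irrelevant-CAR and non-transduced cells do not, it recognises particles. To claim recognition of infected cells, she needs separate support, such as surface staining together with specific lysis. Meanwhile, the slide should say "responds to antigen on cells, virions or both."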